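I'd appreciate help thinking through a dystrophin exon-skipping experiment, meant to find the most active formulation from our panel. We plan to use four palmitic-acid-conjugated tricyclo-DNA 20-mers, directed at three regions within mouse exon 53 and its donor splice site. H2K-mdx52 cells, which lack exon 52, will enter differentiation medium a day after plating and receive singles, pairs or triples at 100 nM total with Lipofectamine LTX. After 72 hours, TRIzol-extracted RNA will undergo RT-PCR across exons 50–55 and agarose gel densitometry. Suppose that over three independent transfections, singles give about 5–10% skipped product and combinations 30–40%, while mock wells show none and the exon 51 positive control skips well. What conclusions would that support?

You could conclude that combinations skip exon 53 substantially better than single oligonucleotides in these cells, and that your best pair or triple is the formulation to take forward.

The fixed total dose makes this persuasive. Each component is present at only 50 or about 33 nM, so if they were simply interchangeable, mixtures should stay near 5–10%. Reaching 30–40% across three transfections suggests cooperation, plausibly because masking several splicing signals at once leaves the spliceosome fewer ways to recognise the exon. The mock wells exclude appreciable spontaneous skipping, and the exon 51 control shows that delivery and detection work. Gel densitometry favours the shorter product, so the percentages are approximate, but the ranking should hold.

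Might the gain be peculiar to tricyclo-DNA? Singles and mixtures share the same chemistry, length, palmitate and total concentration, so what varies is the set of sequences supplied. The size of the benefit could differ with another backbone, but that would matter only if you were extending the claim to, say, morpholinos. You are choosing within a tricyclo-DNA panel, so it doesn't affect your decision.

Small differences within the 30–40% range probably won't identify a single winner, and if a pair matches the triples, I would choose the pair for simplicity. Joining exon 51 to exon 54 restores the reading frame, so the natural next step is a dose response with the leading mixtures, followed by dystrophin protein measurement.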